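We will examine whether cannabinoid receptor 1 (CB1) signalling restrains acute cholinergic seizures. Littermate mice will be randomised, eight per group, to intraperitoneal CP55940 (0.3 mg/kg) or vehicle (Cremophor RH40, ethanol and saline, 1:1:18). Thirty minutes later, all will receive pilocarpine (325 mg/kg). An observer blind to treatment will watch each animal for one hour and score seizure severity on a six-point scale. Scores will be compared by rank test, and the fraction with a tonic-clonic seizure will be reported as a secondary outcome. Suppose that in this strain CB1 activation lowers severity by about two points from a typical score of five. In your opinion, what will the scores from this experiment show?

Let's list what each mouse receives, starting with the agonist. To lose the protection, we would need CP55940 to produce very little receptor activation during the hour of observation. It is a potent, brain-penetrant full agonist, and 0.3 mg/kg intraperitoneally is within the range that produces clear central effects in mice. Those effects are established by 30 minutes and should cover the period when seizures develop. The compound is greasy and can stick to plastic, but Cremophor and ethanol are there to keep it dispersed, so a major loss of dose is unlikely.

Next we take the vehicle, which is not entirely inert. Assuming a usual injection of 10 mL/kg, 5% ethanol gives roughly 0.4 g/kg. That could be mildly anticonvulsant, but it is a low dose, partly cleared before pilocarpine arrives, and is unlikely to suppress seizures from 325 mg/kg. Cremophor might alter absorption somewhat. Both groups receive the same mixture, so these effects would have to pull control scores far below five to conceal the difference, and we have little reason to expect that.

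Finally, CP55940 itself reduces movement and lowers body temperature. Immobility could blur the mildest seizure grades, but it would hardly hide a tonic-clonic seizure from an observer. Cooling may contribute to protection, although it is itself a consequence of CB1 activation. It therefore bears on how the drug protects without changing the predicted scores.

We should see vehicle scores centred near five and CP55940 scores near three, probably with fewer tonic-clonic seizures in the treated group. With eight mice per group, the rank test has a reasonable chance of detecting that shift, though some overlap is likely and the tonic-clonic fraction may not reach significance on its own.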